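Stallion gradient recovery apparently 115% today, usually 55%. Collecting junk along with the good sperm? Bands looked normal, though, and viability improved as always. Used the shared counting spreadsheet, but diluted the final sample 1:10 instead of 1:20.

The spreadsheet is almost certainly still using the 1:20 dilution factor, which would double your final count. Half of 115% is 57.5%, right by your usual 55%, and the normal bands and viability gain give no reason to suspect junk.

- Check the final sample's dilution cell or formula and change 20 to 10 in your own copy, leaving the starting sample's factor alone.
- Correct any doses made from that count, as they contain half the sperm you intended.
- If the sheet already used 10, check the entered volumes, then mix well and recount both samples.

A separate, visible dilution field for each count will help stop it recurring.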